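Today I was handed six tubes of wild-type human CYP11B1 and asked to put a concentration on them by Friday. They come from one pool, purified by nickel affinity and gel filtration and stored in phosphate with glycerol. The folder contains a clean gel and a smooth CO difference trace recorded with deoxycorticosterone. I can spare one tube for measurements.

I could just use that trace, but it only counts molecules that accepted an electron. Dithionite doesn't reduce all of CYP11B1, even with the substrate site filled, and I can't recover the missing fraction from a difference spectrum. I need two new dilutions near 1 µM, scanned against buffer in 1 cm cells.

One will bypass reduction. I'll add 400 µM 11-deoxycorticosterone and watch for the peak to move from about 417.5 to 392 nm. If a shoulder survives extra steroid, I'll suspect imidazole from the nickel column. With a clean shift, my stock in µM is A393 × dilution / 0.096, although that borrows a general coefficient and could include dead heme.

The other gets 5 mM Cymal-5 and no steroid, which should let it reduce completely. I'll add dithionite, scan, bubble CO and keep scanning until 448 nm tops out. What matters most is seeing the 392 nm band vanish from the absolute spectrum. Then I can subtract the reduced scan and take (ΔA450 − ΔA490) × dilution / 0.091.

If that band lingers or 420 nm climbs, my CO number is only a floor, and the A393 number goes on the tubes.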